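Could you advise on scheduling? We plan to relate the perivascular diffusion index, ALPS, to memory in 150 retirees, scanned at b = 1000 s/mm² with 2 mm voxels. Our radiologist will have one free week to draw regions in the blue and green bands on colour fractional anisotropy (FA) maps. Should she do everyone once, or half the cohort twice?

Before dividing her time, consider that two different processes can produce the signal you are counting. Whoever has more of the unwanted one scores higher, and repeating the measurement only reproduces the error. In learning experiments, picking the poorer option is scored as exploration, yet after rewards switch, sheer habit produces the same choice.

Your counterpart to habit is axons running left–right, which carry water along the very axis that ALPS attributes to perivascular spaces. Retirees with more of them will look better drained, and a link with memory could really concern wiring.

These crossings raise the index without spoiling a voxel's colour or noticeably changing its FA, so she needs another map. Before her week, divide the middle tensor eigenvalue by the smallest and black out voxels above 1.8, checking on pilot scans that known crossings darken and coherent tracts survive. Have her place 2 × 2 voxel regions on that map for everyone, blinded, avoiding all black voxels. Use the remaining time for independent placements on the ordinary map, and report both indices.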